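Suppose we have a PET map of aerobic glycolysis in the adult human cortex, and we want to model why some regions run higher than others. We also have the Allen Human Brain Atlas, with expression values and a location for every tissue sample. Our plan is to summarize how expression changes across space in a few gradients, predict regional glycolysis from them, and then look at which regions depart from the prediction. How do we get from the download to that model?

Estimate your gradients from the whole brain. Leave the subcortex, the brainstem and the cerebellum in, even though the map you want to explain is purely cortical.

I know the temptation. Cerebellar expression is so unlike cortical expression that you expect it to drown everything else, so you delete it on line one of your script. But a gradient is a weighted sum of genes, and the weights are learned from whichever samples you supply. Delete those rows and you get different gradients inside the cortex too. In this atlas, the cortex-only versions explain aerobic glycolysis less well. The same goes for T1/T2 myelination and for the first principal component of expression. And your residuals inherit that choice, so a region might look metabolically unusual simply because you used weaker predictors.

So here is the procedure. Run partial least squares on samples from every structure. The genes are your predictors, the x, y and z coordinates are your responses, and you ask for three components. Notice that we haven't touched the PET data. Next, compute the expression score of each sample on each component. Now you may set the noncortical samples aside. Interpolate the remaining scores onto the cortical surface, choose a parcellation, and average both the scores and the PET values within those same parcels. Finally, fit one regression across parcels: glycolysis equals an intercept plus b₁ times gradient one, plus b₂ times gradient two, plus b₃ times gradient three. Observed minus fitted gives you your regional departures.

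Why does the extra tissue help? Perhaps cortical gradients are partly pieces of developmental axes that run through the entire brain. Or perhaps more samples and sharper contrasts in tissue composition steady the weights and favor metabolic and myelin genes. A better fit won't demonstrate the developmental story. Under either explanation you do the same thing, so build your glycolysis model on the whole-brain weights.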